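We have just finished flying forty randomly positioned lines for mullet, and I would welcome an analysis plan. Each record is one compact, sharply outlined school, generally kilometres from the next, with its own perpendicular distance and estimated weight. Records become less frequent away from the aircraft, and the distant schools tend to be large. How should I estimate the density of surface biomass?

Fewer, larger sightings at long range can be misleading when observers decide how to bundle loose schools, splitting them nearby and lumping them far away. Your records are single, isolated schools, so the unit is the same at every distance. The natural reading is that small, distant schools were missed, and ordinary distance sampling applies.

1. Inspect the distance histogram for rounding and for a blind zone beneath the aircraft. Truncate the sparse outer tail at a distance w.

2. Fit half-normal and hazard-rate detection functions with log school weight as a covariate. Try observer and sea state too, compare by AIC and check goodness of fit.

3. Obtain each school's average detection probability p within w. Calculate D = Σ(B/p)/(2wL), where B is school weight and L is total length searched. The size covariate matters, because conspicuous schools are overrepresented in your sample.

4. Bootstrap the lines, refitting each time, to get an interval.

This assumes that surface schools on the line are always seen. Estimating the whole stock would also require the fraction visible at the surface.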